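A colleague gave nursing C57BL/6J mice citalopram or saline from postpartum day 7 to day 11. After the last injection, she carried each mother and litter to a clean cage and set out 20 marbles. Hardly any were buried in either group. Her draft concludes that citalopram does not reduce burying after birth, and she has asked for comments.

Raising the dose is the tempting next move, but the controls have no burying to lose. Dams with pups bury about one marble in any cage, so this result says nothing about efficacy. Repeat the test with each dam alone, keeping her pups warm in another room throughout 30 minutes of acclimation and 20 minutes of testing. Evidence is limited, so first confirm that separation raises control counts. Check the dose in separated dams too, because repeated low-dose citalopram can suppress their burying while leaving virgin females unchanged.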